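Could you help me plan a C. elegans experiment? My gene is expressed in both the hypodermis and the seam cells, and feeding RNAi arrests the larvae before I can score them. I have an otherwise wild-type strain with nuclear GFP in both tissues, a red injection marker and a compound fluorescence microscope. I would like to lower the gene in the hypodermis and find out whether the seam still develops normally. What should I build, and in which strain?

Build a hairpin transgene and use the strain you have. Since worm RNAi is systemic, you might expect to lose expression in both tissues. However, an intron-spaced hairpin can strongly silence hypodermal GFP while the adjacent seam stays bright, so you need not begin with a transport mutant.

1. Choose dpy-7syn1, a dpy-7 promoter with two altered GATA sites that is active only in the hypodermis. The native promoter is weakly active in dividing seam cells and might silence your gene there directly. For the reverse experiment, use the first srf-3 intron fused to a minimal pes-10 promoter.
2. Order the parts as promoter, outron, sense fragment, intron spacer, antisense fragment and p10 3′UTR.
3. Amplify a few hundred base pairs of exon free of BpiI and Esp3I sites. Use a vector with one entry site per enzyme and non-palindromic overhangs, so that one Golden Gate reaction inserts the product in both orientations.
4. Make a GFP hairpin first, and inject it into your reporter strain with the red marker.
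5. Set an exposure for each tissue on non-red siblings and keep it for carriers. Lengthening it to find faint hypodermal signal can saturate the seam.
6. Score both tissues in every animal as absent, reduced or unchanged. Expect variable hypodermal loss alongside a bright seam.
7. Then target your gene. Compare carriers with non-carriers, looking for a local phenotype without arrest.

The evidence for seam sparing is qualitative, so modest knockdown remains possible, and confinement of seam hairpins has only indirect support. Results from other labs are mixed, with spread seen from neurons and pharynx. Repeat the reporter test whenever you change promoter, array dose or stage. If the neighboring tissue dims, retest in a sid-1 mutant, where recovery indicates transport and continued silencing suggests promoter leakage.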